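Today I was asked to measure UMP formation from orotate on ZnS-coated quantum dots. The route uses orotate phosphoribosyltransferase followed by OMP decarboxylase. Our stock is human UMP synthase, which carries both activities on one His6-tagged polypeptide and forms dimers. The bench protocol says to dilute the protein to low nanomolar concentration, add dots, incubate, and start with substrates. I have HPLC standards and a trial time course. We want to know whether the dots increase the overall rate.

Does it matter that the dots go in last? It can when a cascade consists of separate tagged multimers. They cross-link particles rapidly, and their arrival sequence probably determines their neighbors. In that situation I would add them in pathway order, 10 minutes apart, and try fresh dots before each. I would also check against a premix, since the benefit varies between laboratories.

Here, though, both activities are on the same chain. Every molecule that binds brings the first and second active sites together in a fixed ratio. There is only one protein to add, so there is no enzyme order to choose. I'll use the bench protocol as written.

1. I'll dilute the protein into assay buffer and divide it among tubes, keeping its concentration identical because dilution can affect dimerization.
2. I'll add dots across a range of concentrations and mix gently. The free-protein control will receive the same volume of dot storage buffer, and a blank will contain dots without protein.
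3. Every tube will get the same incubation, after which I'll look for precipitate.
4. I'll start triplicate reactions with orotate and phosphoribosyl pyrophosphate in the presence of magnesium, holding them still at one temperature.
5. I'll quench samples at several early times, remove the particles, and quantify UMP against the standards. A blank spiked with UMP will show whether cleanup loses product.
6. I'll fit the linear region of each curve and divide the rate with dots by the rate without them, reporting the uncertainty at each dot concentration.

That ratio answers the question. If it exceeds one, I'll call it a rate enhancement without attributing it to channeling, because attachment alone can speed up an enzyme.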